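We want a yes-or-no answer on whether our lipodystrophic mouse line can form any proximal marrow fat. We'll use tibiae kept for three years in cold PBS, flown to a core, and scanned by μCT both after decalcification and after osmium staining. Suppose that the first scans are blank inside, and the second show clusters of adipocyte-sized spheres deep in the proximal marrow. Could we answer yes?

Best answer: The obvious objection is leftover trabecular mineral, but your blank scans before staining rule that out.

You are also looking inside specimens that may not have stayed closed, and anything that leaks reads lower than it should. In tibiae stored for years and flown, the proximal cortex can split and release marrow, though the cause is uncertain. Proximal and total fat are then underestimated despite normal distal staining.

That may well happen to some of yours. To mislead you, however, it needs a conclusion that depends on the amount of fat or on its absence. Yours depends only on presence, and losing marrow cannot put clusters of fat cells deep within the tissue that remains. Apply your usual threshold, show the images, and report that the line can form proximal marrow fat.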